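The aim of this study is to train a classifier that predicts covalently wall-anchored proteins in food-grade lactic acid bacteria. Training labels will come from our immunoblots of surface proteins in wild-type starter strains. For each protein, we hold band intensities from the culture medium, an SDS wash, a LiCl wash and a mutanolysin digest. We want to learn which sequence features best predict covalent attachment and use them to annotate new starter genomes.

No protein will receive a positive label merely for appearing only in the digest. That profile can persist without sortases, because digestion also releases trapped or tightly adsorbed proteins. Such labels would train the classifier to predict resistance to extraction.

Digest-only candidates will initially be marked "tightly associated, linkage unresolved." Each will be retested in the parent and either a motif mutant or a strain devoid of sortases, with a target deletion confirming antibody specificity. We will collect medium and expose separate aliquots to buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), or mutanolysin with 0.5 M sucrose and protease inhibitors. Lanes will contain equal cell equivalents, and a known non-covalent binder will verify extraction.

Positive labels will require redistribution into the mutant's medium or washes, or mass spectrometric identification of the linkage. We will record which applies, since only the latter demonstrates the bond. Proteins washed from intact wild-type cells will be negatives. Unresolved candidates will be withheld from training, and we will report their number because the frequency of misleading profiles is unknown.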